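A fly neurobiologist would naturally assume that an hour, ample for light-triggered firing to switch genes on, also suffices for potassium chloride. Yet dissected brains in potassium chloride need about 90 minutes, for unknown reasons, and look barely stimulated at 60. Timing borrowed from a brisk treatment can make a slower one seem ineffective.

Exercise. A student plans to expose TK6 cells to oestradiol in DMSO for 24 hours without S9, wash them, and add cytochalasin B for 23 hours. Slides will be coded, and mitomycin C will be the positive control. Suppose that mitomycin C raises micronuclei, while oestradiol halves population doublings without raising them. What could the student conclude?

Solution. The schedule is vouched for by a strong, prompt agent, but is applied to another that may act more gradually. Whatever develops after the cutoff will be recorded as missing. Mitomycin C is the counterpart of light, oestradiol of potassium chloride, and the 24-hour exposure of the early harvest. The student therefore risks clearing an active compound. The cases share only a pattern: here, the probable explanation is that stalled cells have too little opportunity to divide during treatment.

No general negative is justified. Oestradiol can give no increase after one day, even with cytotoxicity and a recovery period, yet induce micronuclei after two. The extra time must be spent in the compound. The student should run 4-, 23- and 48-hour exposures together, each followed by washout and 23 hours in 4.5 µg/mL cytochalasin B. A significant, concentration-related rise beyond historical control limits, at acceptable toxicity, counts even if only the 48-hour arm shows it.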